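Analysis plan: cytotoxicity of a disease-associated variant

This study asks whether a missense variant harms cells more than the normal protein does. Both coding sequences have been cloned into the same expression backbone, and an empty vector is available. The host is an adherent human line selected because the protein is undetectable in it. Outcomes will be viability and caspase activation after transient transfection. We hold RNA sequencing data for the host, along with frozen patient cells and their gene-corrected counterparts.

The three constructs will be compared both with and without knockdown of any relevant paralog abundant in the host. Absence of the protein does not establish absence of its activity. Where a paralog supplies that activity, added wild type may itself become toxic, concealing a real difference even at matched expression.

**Target selection.** We will search the RNA data for paralogs that share the protein's function or bind it, then measure them in host and patient cells. Knockdown will be omitted if none is appreciably expressed in the host.

**Design.** Vector, wild type and variant will each be paired with control siRNA and paralog siRNA. Starting conditions, borrowed from HeLa, are plating at about 70% confluence, 7.5 nM siRNA with RNAiMAX the following day, and 1 µg/mL plasmid with Lipofectamine 2000 another 24 hours later. Both outcomes will be read after overnight exposure and 24 hours of recovery.

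**Quality criteria.** Depleted vector cells must remain healthy. Harvest blots must confirm knockdown and equal construct expression, and a second siRNA must reproduce any effect.

**Primary analysis.** Each readout will be divided by the vector readout under the same siRNA, giving R. Across independent experiments, we will test the interaction:

(R variant − R wild type) under knockdown − (R variant − R wild type) under control siRNA.

**Interpretation.** Toxicity that persists only with the variant will support a toxic gain of function, because simple inactivity predicts vector-like values. Persistent toxicity from both constructs will prompt a knockdown check and expression titration. Equal toxicity under control siRNA will not be reported as evidence that the variant is benign.

**Confirmation and limits.** Paralog masking has little precedent, and excess combined activity is only one possible mechanism. We will therefore compare patient and corrected cells at endogenous expression and test for rescue when the variant is lowered.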